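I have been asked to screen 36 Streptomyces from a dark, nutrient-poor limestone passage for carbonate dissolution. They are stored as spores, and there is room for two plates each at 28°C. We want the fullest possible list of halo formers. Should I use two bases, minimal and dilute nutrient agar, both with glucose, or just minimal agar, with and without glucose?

The first design looks broader, but both its plates feed organisms that normally go short. If every test removes the same hardship, any ability that appears only under that hardship goes unseen, however well the tests agree.

I remember that sheets of colon cells on standard membranes look healthy in air, then break down when their upper side loses oxygen and meets bacteria. The easy culture says little about the harder one.

There a weakness is hidden, while here it would be an ability. With glucose always relieving the carbon shortage, I could cross off real dissolvers and feel reassured by two matching negatives.

Analogy won't tell me how each medium behaves, so I need the particular facts. Glucose helps these bacteria clear dilute nutrient agar, yet can suppress clearing on minimal agar, and nobody knows why it suppresses. Either sugared plate may miss most dissolvers.

So I'll take the second design. The primary plate will be minimal agar with 2 g/l CaCO₃ and no added sugar. Its twin gets 5 g/l glucose, since a few strains may need it. After four weeks beside uninoculated plates, I'll list every isolate that clears either, treating the total as a lower bound.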